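How much of something we find in a place depends on how fast it leaves, as well as how fast it arrives.

Damaged mitochondria spill the protein cytochrome c into the surrounding cytosol. Brain immune cells probably export it onward in vesicles, some cell lines faster than others, so the line that spills more can have less in its cytosol.

Likewise, mice with sluggish macrophages can accumulate normal numbers of these cells in an inflamed abdomen, possibly because entry and exit are both slow. In each case, an unmeasured exit can disguise the inflow.

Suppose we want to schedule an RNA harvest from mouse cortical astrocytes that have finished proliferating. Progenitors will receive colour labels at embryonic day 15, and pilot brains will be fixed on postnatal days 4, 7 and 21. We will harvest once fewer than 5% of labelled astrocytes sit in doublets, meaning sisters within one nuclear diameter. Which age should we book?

This rule reads inflow from a standing count. Division supplies doublets, as recruitment supplies macrophages, and separation removes them. If both slow, the count can hold steady, and we would keep postponing the harvest for proliferation that had already ended.

None of the pilot ages should be expected to meet the rule. About 20% of labelled astrocytes sit in doublets at all three, although division is nearly absent by day 21. Later sisters move less, and many apparently stay side by side, so a doublet need not be recent. Book day 21 provisionally, and confirm it by staining the pilot sections for Ki67, a marker of cycling cells. Set the harvest criterion on the Ki67-positive fraction.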